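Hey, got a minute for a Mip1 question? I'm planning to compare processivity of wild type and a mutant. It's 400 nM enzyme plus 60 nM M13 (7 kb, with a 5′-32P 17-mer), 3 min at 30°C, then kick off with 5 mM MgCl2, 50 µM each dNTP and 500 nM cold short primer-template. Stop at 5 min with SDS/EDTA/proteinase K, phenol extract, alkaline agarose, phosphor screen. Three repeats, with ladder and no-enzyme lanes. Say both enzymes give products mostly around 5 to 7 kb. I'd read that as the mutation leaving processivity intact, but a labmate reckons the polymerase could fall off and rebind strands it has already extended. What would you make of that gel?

Product length measures processivity only if each labelled primer gets one binding event. That requires the trap to capture essentially all the free polymerase, including any that falls off, and keep it away for the whole reaction.

Your amounts won't ensure that. With 400 nM enzyme and 60 nM M13, roughly 340 nM enzyme is spare from the outset, assuming it's mostly active, so 500 nM trap is barely an excess. The trap is also a short substrate, which Mip1 will fill in within seconds and can then release. Even if it remained a perfect competitor, you'd have 400 nM enzyme shared among 560 nM primer ends, so a vacated M13 end would soon be occupied again. Five minutes allows many such rounds. An enzyme making 500 nucleotides per binding and one making 5,000 could both reach 5 to 7 kb, and sharing the conditions doesn't help, because both pile up near the end of the template.

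So I think your labmate is right. That gel would show that both enzymes can make long products, but the mutant could still have a substantial processivity defect.

I'd drop to a few nanomolar M13 with comparable enzyme and keep a trap excess of at least a hundredfold, or titrate in heparin. That also spares your nucleotides, since fully copying 60 nM M13 would take about 420 µM and you supply only 200 µM. Then run the key control, mixing the trap with labelled M13 before adding enzyme. It should give essentially no extension over your longest incubation.

Once that lane is clean, sample at about 15, 30, 60, 120 and 300 seconds. Single-binding products should stop lengthening once the original enzymes have dissociated. Compare the median lengths at that plateau, and if they match while still short of full length, you can call processivity intact.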